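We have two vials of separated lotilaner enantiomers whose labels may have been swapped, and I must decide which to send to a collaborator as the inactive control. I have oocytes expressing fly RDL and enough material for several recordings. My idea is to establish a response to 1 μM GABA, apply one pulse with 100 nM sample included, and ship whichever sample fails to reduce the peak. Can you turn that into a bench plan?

That rule could send out the active compound, because neither vial is likely to reduce the first peak. On previously unexposed RDL, active lotilaner delivered with low GABA tends to raise that peak to about 130% of control. Inhibition, to about 70%, appears from the second pulse. Base your decision on the whole sequence.

1. Check both samples by chiral chromatography. A little active material can spoil a negative control, especially if your collaborator uses high doses.
2. Measure a GABA concentration-response curve and confirm that your working concentration is no higher than about EC10. You need little desensitization and room for current to grow.
3. Take a new oocyte for every recording, since earlier exposure changes the response. Establish a steady baseline with five GABA pulses, each lasting 30 seconds, at one-minute intervals.
4. Apply sample and GABA simultaneously for five more pulses. Repeat in several cells per vial, cleaning the lines between recordings.
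5. Divide each peak and each 30-second current by the equivalent measurement in the final baseline pulse, and multiply by 100. Tabulate the pulses individually. Averaging the first two peaks would put active lotilaner near 100%, just where you expect the inactive sample.
6. Test fipronil the same way. It should inhibit within the first pulse, confirming prompt delivery.
7. Identify the active vial by its sustained later inhibition, usually preceded by an enlarged response. The inactive vial should remain within about 10% of baseline throughout.
8. Confirm the assignment in other oocytes, preincubating for about 75 seconds per concentration and testing with GABA near EC50. At 100 nM, the active sample should leave roughly a third of the current, with no overshoot.

The initial increase varies between cells and rests on limited evidence, so its absence in one recording does not clear a vial. Ship the sample that neither enhances nor inhibits across the pulse series and remains inactive after preincubation.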